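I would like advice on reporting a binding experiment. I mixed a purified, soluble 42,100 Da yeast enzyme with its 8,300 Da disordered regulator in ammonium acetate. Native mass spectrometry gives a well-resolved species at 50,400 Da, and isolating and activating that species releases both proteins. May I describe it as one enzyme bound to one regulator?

Yes. A disordered partner causes trouble when size is inferred from gel migration, because it can slow a complex or overlap it as separate oligomers. That calls for purified migration standards. Your instrument measures mass-to-charge ratio, so shape does not distort the mass, and ordinary addition applies: 42,100 + 8,300 = 50,400 Da. Six regulators would weigh 49,800 Da and could not release enzyme. Report a 1:1 complex, showing the charge series and dissociation spectrum. Labs can get differing results with different spray conditions, so make the routine check at a lower concentration.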